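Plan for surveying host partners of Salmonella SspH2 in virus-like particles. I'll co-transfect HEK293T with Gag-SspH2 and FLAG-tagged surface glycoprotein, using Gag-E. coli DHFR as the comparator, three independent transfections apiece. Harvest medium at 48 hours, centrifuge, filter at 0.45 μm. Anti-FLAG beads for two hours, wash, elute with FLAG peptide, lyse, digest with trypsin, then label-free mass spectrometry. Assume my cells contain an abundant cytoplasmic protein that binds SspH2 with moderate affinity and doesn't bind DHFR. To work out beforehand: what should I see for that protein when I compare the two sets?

Let's imagine that both sets give good particles, plenty of Gag and consistent replicates, yet our protein shows no enrichment. Where could we have lost it? Washing is an unlikely place, because once a particle buds, the partner is enclosed by membrane. We capture and elute through the outside, so even a partner that dissociates stays trapped until lysis, provided the washes contain no detergent.

Could an abundant protein enter the DHFR particles so readily that it hides the difference? A particle holds roughly an attolitre, so a protein at 1 to 10 micromolar contributes about one to six copies by chance. The same particle carries on the order of a thousand or more Gag fusions. With a dissociation constant in the micromolar range, appreciable occupancy is reasonable, and even 5% gives us about fifty copies. Passive packaging should put the protein in the comparator without erasing the contrast.

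The step our controls see least well comes before budding. SspH2 is an E3 ubiquitin ligase, so a partner that is also a substrate could be degraded while the particles look perfectly normal. But to lose our signal, this protein would have to be a substrate, be sent to the proteasome, and be removed fast enough to empty an abundant pool or keep the bait unoccupied. Binding alone implies none of that. We would worry more about scarce, rapidly degraded substrates, and a catalytic cysteine mutant would be a useful addition if finding those became the aim.

So we should see this protein clearly enriched in the Gag-SspH2 particles across the three transfections, probably with a lower but detectable signal in the DHFR set. We should compare intensities after accounting for particle yield using shared Gag peptides, and shouldn't require absence from the comparator. The exact ratio will depend on concentration, affinity and bait accessibility, but the plan should recover it as a candidate partner.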